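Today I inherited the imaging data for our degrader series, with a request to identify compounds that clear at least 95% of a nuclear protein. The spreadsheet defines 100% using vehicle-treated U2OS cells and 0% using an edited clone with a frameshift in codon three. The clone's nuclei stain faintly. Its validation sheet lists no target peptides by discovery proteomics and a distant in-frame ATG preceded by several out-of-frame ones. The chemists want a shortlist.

I can't trust that zero yet. Despite both validation arguments, this clone could retain roughly 10% of the protein, making an apparent 95% clearance really about 85%. That allowance comes from one protein; ours could leak more or nothing.

I need an independent whole-gene deletion with a checked locus and no transcript, stained beside the clone and vehicle wells. If the clone is brighter, I'll recalculate remaining protein from unsaturated means as (treated − deletion)/(vehicle − deletion). Until then, I'll subtract only no-primary background and mark the shortlist provisional.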